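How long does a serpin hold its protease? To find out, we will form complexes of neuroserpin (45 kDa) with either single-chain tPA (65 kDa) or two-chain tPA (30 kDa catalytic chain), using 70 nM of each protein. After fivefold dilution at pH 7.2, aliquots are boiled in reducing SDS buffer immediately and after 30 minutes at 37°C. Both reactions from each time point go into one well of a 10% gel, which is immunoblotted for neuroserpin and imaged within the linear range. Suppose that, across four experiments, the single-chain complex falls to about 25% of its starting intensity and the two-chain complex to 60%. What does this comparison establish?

The comparison establishes that neuroserpin holds two-chain tPA longer than single-chain tPA under these conditions, although both complexes break down on a timescale of tens of minutes.

If loss is first order, a fall to 25% in 30 minutes represents two half-lives, giving a half-life of 15 minutes for the single-chain complex. A fall to 60% gives 30 × ln(0.5)/ln(0.6), or about 41 minutes, for the two-chain complex. The rate constants are about 0.046 and 0.017 per minute, so the single-chain complex breaks down roughly 2.7 times faster.

Could sharing a well confuse the two measurements? It would if the complexes migrated together, but their sizes are quite different. Single-chain tPA stays in one piece on reduction, so its complex runs at roughly 110 kDa. Two-chain tPA loses its disulfide-linked noncatalytic chain, leaving neuroserpin attached to the catalytic chain at roughly 75 kDa. A 10% gel separates these easily, and both lie well above free and cleaved neuroserpin at about 40 to 45 kDa. The free neuroserpin from the two reactions does merge, but it plays no part in the calculation. Nor can the boiled, denatured proteins exchange partners in the well.

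Each complex is also compared with its own starting band within the linear range, so differences in transfer or antibody recognition cancel. The greater survival of the two-chain band therefore reflects a longer-lived complex.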